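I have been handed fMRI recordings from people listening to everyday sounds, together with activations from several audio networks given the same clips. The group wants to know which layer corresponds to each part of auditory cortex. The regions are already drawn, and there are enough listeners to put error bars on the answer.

Error bars won't settle this. A best layer can replicate almost perfectly across listeners yet move when the metric changes. I'll assign layers twice, using cross-validated ridge regression, which reweights units, and representational similarity analysis, which compares stimulus dissimilarities without reweighting. Across network-region pairs, I'll correlate the chosen depths between metrics, then between listener halves within each metric. Poor agreement between halves means noise. Good agreement there, with much worse agreement between metrics, means metric dependence. I'll claim only what survives both, possibly just the regions' order.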